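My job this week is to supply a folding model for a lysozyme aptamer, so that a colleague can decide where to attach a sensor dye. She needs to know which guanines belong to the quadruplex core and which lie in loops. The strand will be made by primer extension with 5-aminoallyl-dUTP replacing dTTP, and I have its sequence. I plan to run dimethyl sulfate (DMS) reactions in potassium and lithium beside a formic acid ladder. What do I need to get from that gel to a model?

The model will only be as good as my band assignments, and I can't get those by counting purines. In enzymatically made aptamer DNA, 5-aminoallyl-dU residues are cleaved in both the formic acid/piperidine and DMS/piperidine reactions. They give bands where thymine would leave gaps. A band in both lanes normally means guanine, so the lanes would agree even if I were wrong. I could draw an exposed loop guanine that doesn't exist, or shift the core onto the wrong residues.

Here is my order of work.

1. Write out the sequence from the labelled end and mark every aminoallyl-dU before looking at any band.
2. Make the formic acid ladder from the same modified strand.
3. Fold one sample in 50 mM KCl and another in 50 mM LiCl. Add 2 μl of 10% DMS to each 20 μl sample for 2 minutes at room temperature. Quench, precipitate and cleave in 1 M piperidine at 90 °C for 30 minutes.
4. Run the samples beside the ladder. Assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU, letting the sequence decide which is which. It isn't established that every modified site gives a band, so I will leave room for one at each without forcing the total.
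5. To check the extra bands, take the modified strand and a thymine version through DMS/piperidine in lithium and run them in adjacent lanes. I will compare patterns, since the modification can shift fragment mobility.
6. Compare potassium with lithium at guanines only, keeping the modified positions under a separate symbol.

G-tracts protected in potassium will be my candidates for the core, and guanines that stay reactive will be candidates for loops or flanks. My colleague gets a model built from those verified guanines, with every aminoallyl-dU drawn in and left unscored.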